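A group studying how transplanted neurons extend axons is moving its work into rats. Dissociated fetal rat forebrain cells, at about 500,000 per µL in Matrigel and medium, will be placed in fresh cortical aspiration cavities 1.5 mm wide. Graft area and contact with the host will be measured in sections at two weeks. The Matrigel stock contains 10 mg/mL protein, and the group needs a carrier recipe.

Graft area reflects cells staying put and filling the space. A firm gel needs 3-4 mg/mL, but here walls and packed cells probably share the load, so less should suffice. Extra matrix is no insurance, since in mice 1:2 and 1:3 mixes tend to fill inconsistently and leave gaps. Therefore start with 1 part Matrigel to 4 parts medium, giving 10 × 1/5 = 2 mg/mL. Diluting to 1:5 may trade size for vessels. Results vary between laboratories, and rats may differ, so compare area, gaps and vessels at 1:3, 1:4 and 1:5.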